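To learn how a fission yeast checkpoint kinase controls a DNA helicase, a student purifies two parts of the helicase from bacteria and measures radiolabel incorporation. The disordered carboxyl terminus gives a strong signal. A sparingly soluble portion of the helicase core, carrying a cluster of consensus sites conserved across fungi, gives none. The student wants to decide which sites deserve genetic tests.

The blank sample comes from a normally folded core and is barely soluble. Why does that matter?

It may have misfolded, leaving its sites out of the kinase's reach. Disordered regions largely escape this problem, so simply following the signal favors the terminus. How often real sites are missed this way has not been established, and the core remains an open question.

Which experiment should come next?

The student should assay the existing core fragment alongside a nested piece, initially near 120 residues, that keeps the cluster and some sequence on either side. Its ends should preferably fall in loops. Repeatable labeling of either piece, absent with dead kinase or tag alone, advances the region. Only failure of short, soluble pieces justifies provisionally abandoning it.

If the smaller piece labels, but less than the terminus, which sites should be mutated?

Conserved sites from both regions should be, because a weakly labeled site may be the one the cell needs. Alanine and glutamate versions can be tested for rescue of a null. Evidence of phosphorylation in native helicase is also needed, since trimming can expose buried residues and core mutations can damage structure.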